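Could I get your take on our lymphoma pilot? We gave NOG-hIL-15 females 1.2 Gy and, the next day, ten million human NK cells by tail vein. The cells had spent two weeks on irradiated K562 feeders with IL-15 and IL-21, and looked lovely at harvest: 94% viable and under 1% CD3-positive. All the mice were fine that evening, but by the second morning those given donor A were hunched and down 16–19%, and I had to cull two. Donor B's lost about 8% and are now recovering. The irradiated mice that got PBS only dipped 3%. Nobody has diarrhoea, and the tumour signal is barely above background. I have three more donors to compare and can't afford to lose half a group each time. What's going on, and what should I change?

My best bet is acute inflammatory toxicity from a large dose of highly activated NK cells, taken straight out of cytokines and worsened by fresh irradiation. Donors vary widely in cytokine output, which would explain A versus B. It's too early for T cell GVHD, and your controls and imaging argue against radiation alone or tumour lysis.

I'd rest the cells first. On day 12, wash and reseed them without any cytokines, including IL-15, then inject on day 14. They arrive less activated, and the host's IL-15 supports them from there. Grow extra in case numbers fall, and rest every donor equally. This doesn't work in every lab, so try it in two or three mice with donor A, your worst case, checking viability, weight and engraftment.

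I'd also lighten the irradiation to 0.9 Gy, four days before the cells, or drop it, since these mice can support NK cells without conditioning. Recheck tumour take either way.

The next possibility is endotoxin or bacteria in the preparation, which viability won't reveal. Test retained cells and supernatant for endotoxin, sterility and mycoplasma, and replace shared reagents if anything is positive. Lung plugging is less likely because it usually shows within minutes, but strain the cells through 40 µm mesh and inject slowly in 200 µl anyway.

The quickest way to separate these is plasma from affected mice, or at 24 hours in the repeat. High human IFN-gamma and GM-CSF that track weight loss implicate the NK cells, whereas high mouse IL-6 with little human cytokine points towards contamination. Fix lung, liver and spleen from any further culls for histology and human CD45 staining.

If rested cells still make them ill, extend the rest towards four days if viability holds, or split the dose a week apart. You can also give 2 to 3 million cells, stepping up to 5 million if they hold their weight for a week. Then use one dose for all donors. The fallback is plain NOG mice with injected IL-15, which you can stop.

For now, give the survivors warmth, wet mash and fluids as agreed with your vet. Next time, weigh twice daily for three days and stagger the donors so that one bad preparation costs few animals.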